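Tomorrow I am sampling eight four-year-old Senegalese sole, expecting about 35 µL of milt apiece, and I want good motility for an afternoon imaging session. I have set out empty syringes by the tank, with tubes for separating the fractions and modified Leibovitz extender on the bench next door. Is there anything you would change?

Put 140 µL of extender in each syringe beforehand, right at the tip, and draw every drop straight into it, mixing gently. Skip separating the fractions, even when you see urine. Sole milt almost always contains some, and it appears to start the sperm swimming prematurely, so the minutes spent sorting and walking next door would cost motility and storage life. Afterwards, subtract 140 µL to get the milt volume and top up until the extender is four times that amount. Chill the samples, image early and recheck motility first.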